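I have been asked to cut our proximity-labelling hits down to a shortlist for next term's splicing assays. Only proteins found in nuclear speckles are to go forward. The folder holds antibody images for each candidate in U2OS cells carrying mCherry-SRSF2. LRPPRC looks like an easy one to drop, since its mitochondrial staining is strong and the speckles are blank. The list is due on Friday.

Dropping LRPPRC assumes that this antibody would see it in a speckle. Do I know that? The mitochondria only vouch for detection in mitochondria. I could stain the mCherry tag, but getting another antibody inside would not show that LRPPRC's epitopes are exposed.

I need speckles that visibly contain LRPPRC. I'll replace its mitochondrial import signal with GFP, preserve the region the antibody recognises, and express it alone and with the marker. It gets exactly the staining my candidates get, all read in far-red.

After checking that fusion outside speckles stains, I'll pick green speckles, including some in weak expressers. For each channel I'll calculate (speckle − background)/(nearby nucleoplasm − background).

Only if the antibody follows the GFP enrichment will I count the blank images against LRPPRC. Green speckles without antibody enrichment mean a blind assay, and no green speckles means an untested one. The fusion's presence alone would not prove native recruitment.

Nobody can tell me how common such blindness is from the little evidence available. On Friday, LRPPRC stays listed as undetermined.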